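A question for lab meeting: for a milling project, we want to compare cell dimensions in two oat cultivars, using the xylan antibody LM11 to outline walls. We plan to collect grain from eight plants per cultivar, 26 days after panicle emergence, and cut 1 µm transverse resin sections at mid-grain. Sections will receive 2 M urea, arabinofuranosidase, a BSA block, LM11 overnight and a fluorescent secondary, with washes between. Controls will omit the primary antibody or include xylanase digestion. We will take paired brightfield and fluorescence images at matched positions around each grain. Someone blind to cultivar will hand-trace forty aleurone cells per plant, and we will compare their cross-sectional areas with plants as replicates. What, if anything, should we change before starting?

The measurement here is the area enclosed by a wall, so LM11 only has to show where that wall lies. By 26 days after panicle emergence, oat aleurone should be a recognisable layer with fairly thick walls containing arabinoxylan. Sections of 1 µm should give sharp outlines, and the plan looks sound as it stands.

Were the comparison to prove wrong despite careful work, the likeliest explanation would be patchy labelling that differed between cultivars. The tracer might then skip faint cells or merge neighbours, turning a difference in wall chemistry into an apparent difference in size. Heavy arabinose substitution or masking by other polymers could cause this.

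That seems unlikely to be serious here. LM11 tolerates some substitution, and the urea and arabinofuranosidase should improve access. The thin, glucan-rich walls of the starchy endosperm would worry me more, but those cells are not being measured. Paired brightfield images give another view of the aleurone, and moderate differences in brightness should barely move a traced boundary.

Ferulate autofluorescence could be mistaken for antibody signal, but the controls address that, and it would outline the same walls anyway. Resin shrinkage should be similar with identical processing. Cell shape varies around the grain, which the matched positions handle, while blinding and using plants as replicates deal with the main analytical hazards.

Florets within a panicle differ in age and grain size, so inconsistent picking could add noise or bias, although ordinary consistent sampling should contain it. The cultivars may also develop at slightly different rates. That limits the conclusion to transverse area at this date, without invalidating the comparison.

I would go ahead with the staining and analysis unchanged, taking primary grains from the same panicle region on every plant. On the first sections from each cultivar, I would confirm that the fluorescent outlines close around the aleurone cells visible in brightfield. I am fairly confident that this will give a fair comparison, although eight plants per cultivar may miss a subtle difference.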